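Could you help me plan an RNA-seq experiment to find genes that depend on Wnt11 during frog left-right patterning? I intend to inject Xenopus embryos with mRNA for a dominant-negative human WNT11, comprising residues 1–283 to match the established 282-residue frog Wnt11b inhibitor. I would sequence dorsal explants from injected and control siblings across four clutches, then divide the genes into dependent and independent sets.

Your independent set could fill with real Wnt11 targets, because human 1–283 inhibits weakly in mRNA-injected Xenopus. Ending 12 residues earlier strengthens it to roughly the frog inhibitor's level, although the same trim weakens the frog protein.

Put the stop codon directly after human residue 271, with no added residues. If you include frog Wnt11b, leave it at 282. Raise some siblings to stages 30–32 and stain for the left-sided marker pitx2c, whose commonest defect under inhibition is absence. Make your libraries from embryos given human 1–271 and their controls.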